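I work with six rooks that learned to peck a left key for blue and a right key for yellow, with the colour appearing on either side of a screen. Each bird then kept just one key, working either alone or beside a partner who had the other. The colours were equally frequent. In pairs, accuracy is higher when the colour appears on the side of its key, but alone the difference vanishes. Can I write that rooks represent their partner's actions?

This pattern can arise when birds that have only ever chosen between keys peck the remaining one at every colour. They then score 50% on compatible and incompatible trials alike, which forces a zero difference.

For each rook and condition, compare pecking rates for its own colour and the other colour. If both approach 100%, reward withholding with central stimuli until it is reliable, then retest alone and paired. The effect may now appear without a partner. Evidence on retraining is thin and labs differ, so let your own retest decide.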